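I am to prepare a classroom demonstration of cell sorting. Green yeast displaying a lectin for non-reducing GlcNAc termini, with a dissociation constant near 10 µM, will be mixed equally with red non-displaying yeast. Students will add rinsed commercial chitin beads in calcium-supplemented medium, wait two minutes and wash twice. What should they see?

The sorting relies on one small chemical feature being exposed on a solid. Whatever is covered contributes nothing to binding, just as a sugar chain over an antibody's site can make plentiful HIV envelope protein look scarce.

Here the feature is a chain end, and crystalline packing probably leaves too few available for a cell to grip several. Students would likely see nearly bare beads, with neither colour favoured, and decide that the lectin does nothing.

To get green beads, I should partially digest them with chitinase beforehand. The dose needs a rehearsal, starting at 0.1–1 mg/mL mixed endo- and exochitinases, pH 6 and 25 °C, for 15–240 minutes. I will pick the mildest treatment that separates the colours, wash well, and give each bench both digested and untreated beads.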